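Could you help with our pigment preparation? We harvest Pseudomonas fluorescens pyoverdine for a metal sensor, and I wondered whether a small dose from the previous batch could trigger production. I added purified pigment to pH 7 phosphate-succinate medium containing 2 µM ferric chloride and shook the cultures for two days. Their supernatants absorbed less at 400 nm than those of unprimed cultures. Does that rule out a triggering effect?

Readings like yours can arise because ferric chloride leaves unprimed cells hungry for iron and producing heavily. The priming dose delivers iron, so output drops even if the pigment also acts as an inducer.

Test the trigger in cultures that would otherwise stay off. Add 0, 1 or 10 µM pigment to iron-free medium, and follow it with 2 µM ferrous sulfate, freshly dissolved and filtered. That order allows binding before the iron precipitates. Despite aeration, this salt can maintain repression for two days without a chelator. Run your ferric recipe alongside, inoculate lightly, and shake as before.

Divide supernatant absorbance at 400 nm (1 cm path) by 0.019, then subtract the priming dose to get new pigment in µM. An increase over the unprimed ferrous flasks supports triggering, especially at the 1 µM dose if the leftover 1 µM iron represses by itself.

These conditions rest on one P. putida strain, so confirm that yours grows with little pigment, titrating iron if necessary. For harvesting, your unprimed ferric cultures may still yield the most.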